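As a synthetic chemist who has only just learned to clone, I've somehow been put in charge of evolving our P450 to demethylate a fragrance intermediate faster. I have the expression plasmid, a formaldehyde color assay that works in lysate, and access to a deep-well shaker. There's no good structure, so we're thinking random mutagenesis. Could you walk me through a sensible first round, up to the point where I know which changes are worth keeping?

Start by making the screen reproducible with one whole plate of parent. For a typical E. coli T7 system, grow 0.5 mL TB cultures to an OD600 near 0.8, add 0.5 mM each of IPTG and the heme precursor 5-aminolevulinic acid, and express overnight at 25 °C. Assay in phosphate buffer, since Tris traps formaldehyde, with NADPH regeneration and any redox partners your enzyme needs. Stop while the signal is still rising linearly, and aim for variation below 15%.

Next, run error-prone PCR with a kit such as GeneMorph II, targeting two to four base changes per gene. Pool several reactions, digest the template with DpnI, and clone into unmutated vector. Sequence ten random colonies and assay one trial plate. Around 30 to 50% inactive is healthy, and if many more are dead, use more template to lower the mutation rate.

Screen 1,000 to 2,000 clones, with four parent and two empty-vector wells per plate. Save glycerol stocks before inducing, and seal reactions if your substrate is volatile.

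Retransform the best 20 and retest in triplicate with no-substrate controls. Confirm the product by GC or HPLC, since formaldehyde can also come from the wrong methyl group or from methanol or DMSO cosolvent.

Finally, sequence the confirmed hits and compare them with your ten random colonies. A change found in both groups was probably common before screening, so it may do nothing even if every hit has it. Make each substitution singly in the parent. Keep those that reproducibly beat the parent, using CO difference spectra to distinguish faster enzyme from more enzyme.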